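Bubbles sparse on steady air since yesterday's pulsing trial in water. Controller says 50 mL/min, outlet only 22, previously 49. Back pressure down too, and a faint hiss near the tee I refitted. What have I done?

You've almost certainly got a leak at the tee you refitted. The controller is delivering its 50 mL/min, but over half escapes before the diffuser, which explains the hiss, lower pressure and sparse bubbles. A blocked diffuser would raise the pressure.

With the air running, brush soapy water over all three joints and the tee body, and watch for growing bubbles. Keep soap out of the tank and tubing, since traces change bubble size. Then turn off the air, vent the line with the diffuser isolated so water can't run back, and fix what you found:

- Most likely the tube is badly seated, scored or stretched. Cut off a centimetre squarely and push it fully home, adding a clip if it's a barb.
- A seal may have been disturbed. Reseat or replace the O-ring or ferrule, and use fresh PTFE tape only on tapered threads.
- If the body itself bubbles, the tee has cracked and needs replacing.

If the tee is tight, test the neighbouring joints, which pulsing may have loosened, and check that no bleed valve or oscillator vent is still open. Failing that, connect the controller straight to the diffuser and add parts back one at a time.

You're fixed when the outlet reads about 49 mL/min and the back pressure returns to normal. If you refitted the tee before or during yesterday's trial, repeat those runs, because reduced flow could have looked like an effect of pulsing.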